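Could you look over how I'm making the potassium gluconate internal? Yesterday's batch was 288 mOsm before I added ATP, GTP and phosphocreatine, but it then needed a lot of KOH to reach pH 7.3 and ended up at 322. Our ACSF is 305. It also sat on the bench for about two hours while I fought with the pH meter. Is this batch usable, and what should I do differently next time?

I'd remake it. At 322 mOsm against 305 ACSF, cells will tend to swell. Adding about 10% water would bring it near 290, but that dilutes everything, and some ATP and GTP may have degraded, so I'd keep it only for practice.

The rise is unsurprising, since typical amounts of ATP, GTP and phosphocreatine add 30 to 40 mOsm. Needing KOH is also normal, especially with HEPES and EGTA free acids.

For the next batch:

- Calibrate the pH meter before thawing anything.
- Use less gluconate. A reasonable recipe, in mM, is 120 K-gluconate, 10 KCl, 10 HEPES, 0.2 EGTA, 4 Mg-ATP, 0.3 Na-GTP and 10 sodium phosphocreatine.
- Dissolve the stable ingredients in 80% of the final volume and bring them near pH 7.3 with 1 M KOH.
- Chill, add the ATP, GTP and phosphocreatine, and promptly readjust the pH. Go slowly near the end, since correcting an overshoot adds salt.
- Bring to 95% of the volume, measure osmolarity, and add water to reach 285 to 295.
- Filter at 0.22 µm and freeze single-day aliquots, ideally at −80 °C.

HEPES solutions read about 0.2 to 0.3 units higher on ice, so check the final pH on a small sample at room temperature. Note how much KOH you used, and the next batch will go much faster.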